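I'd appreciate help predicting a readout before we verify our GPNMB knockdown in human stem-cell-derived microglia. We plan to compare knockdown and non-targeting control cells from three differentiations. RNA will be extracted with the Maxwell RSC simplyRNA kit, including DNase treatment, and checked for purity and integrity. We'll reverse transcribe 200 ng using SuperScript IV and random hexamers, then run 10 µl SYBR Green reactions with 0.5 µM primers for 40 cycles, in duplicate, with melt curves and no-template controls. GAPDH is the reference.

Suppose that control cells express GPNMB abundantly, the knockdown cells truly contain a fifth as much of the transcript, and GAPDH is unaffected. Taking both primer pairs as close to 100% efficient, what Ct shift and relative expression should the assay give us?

SYBR Green fluorescence follows the accumulation of double-stranded product, which doubles each cycle at 100% efficiency. Every halving of the starting template therefore delays Ct by one cycle, and a fivefold reduction delays it by log2(5), or 2.32 cycles.

The dye would also report product from genomic DNA, which could make the knockdown look weaker if that template rivalled the remaining GPNMB cDNA. Here, though, each cell has only two gene copies against an abundant transcript, and DNase removes most of that DNA. Any residue will be negligible even after knockdown.

You should therefore see GPNMB cross threshold about 2.3 cycles later in knockdown cells, with GAPDH unchanged. For example, a control Ct of 20.0 would become about 22.3. That gives a ΔΔCt of +2.32 and a relative expression of 2^(−2.32) = 0.20, or 80% knockdown. Individual differentiations may scatter by a few tenths of a cycle, giving roughly 0.16 to 0.25. Average the duplicates first, then summarise ΔΔCt across your three differentiations.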